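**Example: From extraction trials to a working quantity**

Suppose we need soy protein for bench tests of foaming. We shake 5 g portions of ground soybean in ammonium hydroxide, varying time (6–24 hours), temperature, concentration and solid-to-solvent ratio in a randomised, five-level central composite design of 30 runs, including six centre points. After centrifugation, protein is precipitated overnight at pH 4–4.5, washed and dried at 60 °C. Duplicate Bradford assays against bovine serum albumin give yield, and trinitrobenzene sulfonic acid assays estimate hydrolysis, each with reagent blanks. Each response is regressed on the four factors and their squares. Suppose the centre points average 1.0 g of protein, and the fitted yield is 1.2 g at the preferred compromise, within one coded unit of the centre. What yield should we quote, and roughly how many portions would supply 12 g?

The model omits interactions, so we should consider whether it could mislead us at the chosen settings. Longer extraction might, for instance, help less at higher temperature. In a standard central composite design, however, the interaction columns are orthogonal to the linear and squared terms, so leaving them out does not shift the fitted coefficients. Each missing contribution is its coefficient multiplied by two coded settings, a product that is zero at the centre and at most 0.5 within a radius of one unit. Even a sizeable interaction coefficient of, say, 0.1 g would therefore move our prediction by no more than 0.05 g.

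The prediction is also a modest interpolation, only 0.2 g above a centre value measured six times. Errors on this scale would alter our requirement by about one portion, which is immaterial when preparing material for foaming tests.

We quote a predicted yield of **about 1.2 g of protein per 5 g portion**, or 24% of the soybean mass. Supplying 12 g takes **roughly ten portions**, or 50 g of ground soybean.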